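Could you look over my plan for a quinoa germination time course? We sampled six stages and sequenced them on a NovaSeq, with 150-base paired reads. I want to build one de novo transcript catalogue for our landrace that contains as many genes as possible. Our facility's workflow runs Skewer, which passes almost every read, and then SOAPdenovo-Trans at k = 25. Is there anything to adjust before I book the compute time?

The customary approach is to keep nearly every read and let the assembler sort out errors, but with SOAPdenovo-Trans at k = 25 this can roughly halve recovery of conserved BUSCO genes. Gentle trimming suits Trinity and Trans-ABySS, where it usually adds a little completeness.

If you can switch, use one of those two. Otherwise, correct the raw reads with Rcorrector and replace Skewer with Trimmomatic, clipping adapters before SLIDINGWINDOW:4:15 MINLEN:30. Hold those settings even if a quarter of the reads go. Correction helps, but it cannot substitute for the trimming.

Give the strictly filtered reads a run at k = 21 and with multiple k-mers too, since SOAPdenovo-Trans can then equal or beat Trinity's completeness.

Support for Q15 comes from a narrow range of plant data with shorter reads, so check it on your NovaSeq libraries. Assemble one stage under both trimming regimes, with a Trinity assembly alongside. Compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back, then apply the best combination to all six stages.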